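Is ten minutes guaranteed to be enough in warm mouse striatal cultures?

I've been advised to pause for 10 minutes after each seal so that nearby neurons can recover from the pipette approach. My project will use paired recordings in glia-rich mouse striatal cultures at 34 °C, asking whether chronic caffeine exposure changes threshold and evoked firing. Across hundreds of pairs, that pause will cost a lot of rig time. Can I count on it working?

No, it isn't guaranteed in your preparation, though it is the right starting point. It works in dense rat cortical cultures at room temperature. There, a pressurized approach and indentation mechanically provoke a calcium plateau in roughly a third of neighbors. They become more excitable while input resistance looks unchanged, and a 5 to 10 minute wait returns them to about baseline. For warm, glia-rich mouse cultures, both the effect and its duration are unsettled, so assume it is possible.

With that much rig time at stake, run a pilot. Hold a settled cell and measure its threshold and evoked firing. Seal a neighbor while watching the held cell's voltage, then repeat the measurements at 1-2, 5 and 10 minutes. Do this across a number of pairs.

Concentrate on cells that slowly depolarize during the approach, since pooling them with unaffected cells dilutes the signal. If the effect carries over, expect an early dip in their threshold followed by recovery. Use their recovery time as the wait in both caffeine and control groups, and keep 10 minutes if you find no such cells.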